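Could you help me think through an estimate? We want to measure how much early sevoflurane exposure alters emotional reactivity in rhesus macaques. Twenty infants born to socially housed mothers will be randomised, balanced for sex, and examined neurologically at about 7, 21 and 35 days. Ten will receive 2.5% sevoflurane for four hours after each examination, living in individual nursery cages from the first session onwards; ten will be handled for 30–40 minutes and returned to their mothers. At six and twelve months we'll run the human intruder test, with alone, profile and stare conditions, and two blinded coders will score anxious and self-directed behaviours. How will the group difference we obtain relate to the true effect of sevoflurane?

Let's imagine we find a clear group difference and it turns out to be wrong, even though randomisation, neurological examinations and coder agreement all looked fine. Working backwards, we need something besides sevoflurane that follows group assignment.

We might first suspect the sessions, since four hours away from the mother could disturb bonding more than 30 to 40 minutes does. If both groups went back afterwards, three such separations would probably have a small effect. But our exposed infants don't go back. From about day seven they live in individual nursery cages, while controls grow up with their mothers in social housing.

So we are comparing nursery rearing plus sevoflurane with mother rearing alone. To mislead us, rearing only needs an effect comparable to the drug's, and it is probably considerably larger. Early maternal deprivation in rhesus monkeys causes lasting changes in emotional reactivity, especially self-clasping, self-sucking and rocking, which overlap directly with what we're scoring. Blinded coders will faithfully record these, and we can't adjust them away because every exposed animal is nursery reared and no control is.

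Our difference will therefore most likely overstate the sevoflurane effect substantially, particularly for self-directed behaviour, and could be large even if the drug does nothing. Individual measures such as freezing could shift either way. We should return exposed infants to their mothers once they recover from each session and house both groups identically. If nursery housing is unavoidable, controls need it too, and our estimate then applies to nursery-reared animals.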